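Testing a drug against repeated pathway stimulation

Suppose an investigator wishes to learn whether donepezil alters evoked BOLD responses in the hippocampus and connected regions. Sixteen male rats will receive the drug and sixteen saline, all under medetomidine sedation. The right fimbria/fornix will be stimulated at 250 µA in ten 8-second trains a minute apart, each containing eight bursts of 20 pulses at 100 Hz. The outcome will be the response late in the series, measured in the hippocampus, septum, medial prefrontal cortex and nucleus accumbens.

Individual sessions must be inspected before any group mean is formed. In this preparation, identical stimulation produces a prolonged first hippocampal response in roughly half of sessions and a brief one in the remainder. Prolonged sessions go on to give larger late hippocampal responses, and correcting each train's baseline does not remove the difference. An excess of them in either group can therefore imitate a drug effect.

Begin with the right dorsal hippocampus. Normalize every time course to its initial baseline and draw all of them on common axes. An analyst unaware of treatment calls a session brief if the first response recovers before the second train, and prolonged if it does not. The label belongs to the scan, because a rat can change pattern between sessions.

Next, express each response as 100 × (signal / baseline − 1), where baseline is the mean of the 12 seconds before that train. The average of trains five to ten gives one late response per session and region.

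If only one pattern occurs, pool the sessions. Otherwise, tabulate both patterns by group, and compare their late responses among the saline animals. Do this region by region, because the hippocampal difference does not carry over uniformly. In voxel maps, prolonged sessions show weaker prefrontal activation but stronger activation in part of the accumbens.

Where the classes closely agree, pool the late trains. Where they differ, or numbers are too small to judge, compare donepezil with saline inside one class. This is a practical option, although whether it improves inference is unsettled. It can cost about half the sessions, leaving around eight per group here, and it can be biased if donepezil influences which pattern appears. Allow for that loss when ordering animals, and publish the counts, the within-class estimate and the pooled estimate together.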